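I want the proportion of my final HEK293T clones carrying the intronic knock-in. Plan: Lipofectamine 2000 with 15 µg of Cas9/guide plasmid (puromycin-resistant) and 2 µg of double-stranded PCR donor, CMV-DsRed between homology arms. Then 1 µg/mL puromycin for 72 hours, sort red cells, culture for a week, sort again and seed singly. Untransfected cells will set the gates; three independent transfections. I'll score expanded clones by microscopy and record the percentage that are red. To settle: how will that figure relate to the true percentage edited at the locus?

The red signal comes from a cassette carrying its own CMV promoter, so it can be expressed wherever the donor ends up. After transfection, donor molecules can remain unintegrated, recombine at the intron, join into the cut incorrectly, or integrate elsewhere. Puromycin selects for uptake of the Cas9 plasmid, and untransfected gates only exclude autofluorescence, so neither distinguishes these fates.

Unintegrated donor probably supplies much of the signal at the first sort. Some may persist at the second, but dilution and degradation should remove nearly all of it during clonal expansion.

Integration elsewhere is not diluted away. Linear double-stranded DNA is readily captured at chromosome breaks in HEK293T cells, and repeated sorting enriches these stable integrants alongside correct ones. For colour to approximate editing, they would have to be rare relative to targeted insertions, yet they can plausibly equal or outnumber them. Correct clones that silence CMV cause an opposite error, but probably a smaller one over this period.

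The percentage of red clones will therefore probably be high, because redness was selected twice, and will overestimate the percentage correctly edited, possibly severalfold. It measures stable DsRed expression, and the gap cannot be determined by microscopy. Each clone should be genotyped by PCR across both junctions, pairing a cassette primer with a genomic primer outside the homology arm, followed by sequencing. The required figure is the number of confirmed clones divided by all clones tested, and it applies only to this sorted population.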